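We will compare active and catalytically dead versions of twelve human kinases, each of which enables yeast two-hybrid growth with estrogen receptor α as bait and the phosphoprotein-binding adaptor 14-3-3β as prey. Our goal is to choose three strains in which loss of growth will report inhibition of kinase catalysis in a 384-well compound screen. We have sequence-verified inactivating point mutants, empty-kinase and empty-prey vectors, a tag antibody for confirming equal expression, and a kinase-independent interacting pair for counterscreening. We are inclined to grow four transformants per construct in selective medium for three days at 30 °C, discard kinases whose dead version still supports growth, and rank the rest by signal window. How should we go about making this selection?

A dead kinase stands in for a fully inhibited one, so what could make that comparison misleading? A kinase might hold the receptor and 14-3-3β together without transferring any phosphate. But then its dead version should also support growth, and it would be discarded. If the mutation instead destabilized the protein, lost scaffolding could masquerade as lost catalysis, but the tag antibody would expose that.

What if the kinase phosphorylates something other than the intended docking site? Estrogen receptor α has its own activation region that responds to phosphorylation, so the bait could switch on the reporter alone. The empty-prey vector reveals this, and even that growth would depend on catalysis, which is what the screen needs to report.

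Do the cultures stay the same for three days? Active human kinases can burden yeast, favoring cells with fewer plasmid copies or a broken kinase gene. Here, though, a cell that loses kinase activity also loses reporter expression and stops dividing, so it cannot readily take over. A badly burdened strain will grow poorly, give a narrow window and fall in the ranking. A rare mutant that bypasses selection should appear as disagreement among the four transformants.

Would phosphate already on the bait keep cells growing after an inhibitor arrives? The dead mutant never had any, so this is a real difference. However, phosphatases keep removing it, and each division halves the remaining phosphorylated bait and reporter enzyme. After four divisions, dilution alone leaves about six percent, so a small inoculum should stall well short of an uninhibited culture. Compounds that simply poison yeast will also stop the kinase-independent pair.

I am fairly confident that the proposed comparison will identify suitable strains, and I would go ahead as planned. Grow the four transformants per construct with the controls already in hand, discard kinases whose dead versions support growth, and take the three with the widest reproducible signal windows.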